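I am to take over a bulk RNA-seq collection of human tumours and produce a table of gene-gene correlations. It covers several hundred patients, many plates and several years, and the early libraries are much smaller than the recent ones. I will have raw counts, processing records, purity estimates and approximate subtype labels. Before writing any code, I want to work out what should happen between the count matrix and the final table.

My habit would be to scale each sample and inspect the PCA, but one factor per sample adequately corrects only genes proportional to library size. Plenty of tumour genes rise faster, stay flat or fall, and their trends can persist behind two clean components. With these periods pooled, I'd get false correlations and overlook real ones.

So I need RUV-III, which subtracts unwanted variation gene by gene. The main job is building its pseudo-replicates. I'll first tabulate subtype against plate to confirm that groups span batches. Using log raw counts, I'll average each subtype on every plate with at least two or three members, then mark those averages as replicates of each other.

I also need control genes that respond to unwanted variation and carry little biology. To settle the number of factors, I'll watch for gene-wise Spearman correlations with raw library size to narrow while familiar subtype contrasts hold.

That setup leaves purity in, and I don't want it driving the table. I'll add cohort-wide pairs of each subtype's three purest and three least pure samples, averaged, and compute correlations only after that fit.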